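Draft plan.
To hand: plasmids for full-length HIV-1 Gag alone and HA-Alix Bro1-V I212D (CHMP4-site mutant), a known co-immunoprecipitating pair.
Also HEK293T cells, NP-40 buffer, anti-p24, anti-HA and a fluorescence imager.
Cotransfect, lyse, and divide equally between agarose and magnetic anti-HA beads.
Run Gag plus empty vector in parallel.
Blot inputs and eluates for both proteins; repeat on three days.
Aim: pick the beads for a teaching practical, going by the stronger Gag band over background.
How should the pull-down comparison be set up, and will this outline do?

The imager will record fluorescence near 55 kDa in each eluate, since Gag expressed without the viral protease stays unprocessed. I want that signal to mean Gag brought down by HA-Alix, and the difference between eluates to reflect the beads.

First there has to be an interaction to recover. The I212D substitution disrupts CHMP4 binding on the Bro1 domain, whereas Gag p6 binds the V domain, which this construct retains. The pair is also known to co-immunoprecipitate, so I see no reason to substitute wild-type Alix. NP-40 is a conventional mild detergent for this purpose.

Next, the band could have other sources. Gag multimerises and can stick to bead surfaces, and antibody heavy chain shed from the beads runs close to it and may be recognised by the secondary antibody. Neither requires HA-Alix, though, so both would appear when the Gag plus empty vector lysate goes through the same beads. That is the background against which the band is being judged. A bead that gives a strong band in both lanes will score poorly, as it should for a class that needs to see an obvious difference.

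Unequal expression could also mimic better capture, but dividing one lysate gives both bead types identical starting material. The inputs will show whether Gag levels differ between the Alix and control transfections, and the HA blot will show whether a weak Gag band accompanies poor bait capture. Fluorescence suits the comparison of intensities, and three separate days will show whether the ranking holds.

The beads may differ in antibody density or capacity, and RNA may help hold some Gag in the complex. Those points would matter for a claim about matrix chemistry or direct binding, but the aim is only to find which product gives students the clearer result.

The outline will do. Split each lysate, including the empty-vector one, equally between the two bead types, blot as planned, and choose whichever consistently gives the stronger Gag band over its own control.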